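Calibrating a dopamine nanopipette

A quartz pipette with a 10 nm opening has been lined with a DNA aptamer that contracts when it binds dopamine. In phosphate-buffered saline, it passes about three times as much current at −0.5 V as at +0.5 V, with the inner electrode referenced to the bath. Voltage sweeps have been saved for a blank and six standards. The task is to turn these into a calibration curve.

Calibrate at +0.5 V, on the low-current branch, plotting (|I| − |I_blank|)/|I_blank| against concentration. Expect dopamine to lower this current. An expanding aptamer would raise it.

The larger current looks easier to measure, but it may barely respond. Contraction concentrates the DNA's charge, which raises the large current and lowers the small one. It is also thought to make the layer less permeable to ions, which lowers both. These effects roughly cancel at negative bias and add at positive bias. Because cancellation can be incomplete, plot both branches to check your pipette.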